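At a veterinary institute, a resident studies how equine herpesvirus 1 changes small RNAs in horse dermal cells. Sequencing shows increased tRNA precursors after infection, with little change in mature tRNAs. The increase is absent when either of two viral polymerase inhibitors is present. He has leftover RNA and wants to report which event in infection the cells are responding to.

**How do these measurements come about?**

Viral genomes serve as transcription templates, and replication multiplies them. Each inhibitor therefore removes both DNA synthesis and much of the viral RNA. The precursor readout could reflect either loss. Mature tRNAs change less because they are stable, so he should keep scoring them separately.

**How can he separate the explanations?**

He needs an existing mutant that cannot replicate for another reason but still transcribes abundantly. ICP4-deficient virus serves this purpose in HSV-1, but he must verify that any equine counterpart behaves similarly. Alongside his original conditions, he should measure its genome copies by qPCR and precursors by two assays. After confirming steady rRNA, he should add spike-ins to equal total RNA, deplete rRNA, and sequence. Abundance equals viral reads ÷ spike-in reads × 1,000,000, which avoids bias from unequal host shutoff.

**What may he then report?**

Induction without genome amplification shows that replication is not obligatory, though it does not identify the trigger. No induction despite viral RNA at inducing levels supports dependence. With only a weakly transcribing mutant, or none available, he should report that the response is inhibitor-sensitive and its cause unresolved.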